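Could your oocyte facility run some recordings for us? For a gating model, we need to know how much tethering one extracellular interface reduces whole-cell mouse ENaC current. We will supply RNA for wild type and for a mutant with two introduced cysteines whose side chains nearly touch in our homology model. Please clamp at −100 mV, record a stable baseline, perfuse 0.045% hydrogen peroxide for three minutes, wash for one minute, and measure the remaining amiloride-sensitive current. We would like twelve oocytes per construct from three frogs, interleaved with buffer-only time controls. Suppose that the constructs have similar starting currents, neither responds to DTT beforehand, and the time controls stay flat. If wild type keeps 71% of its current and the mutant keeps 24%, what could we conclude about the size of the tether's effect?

Your flat time controls make rundown and sodium loading at −100 mV unlikely explanations for either loss, and using amiloride-sensitive current removes most of any leak that peroxide opens. Similar starting currents and the lack of a DTT response also argue against a badly impaired mutant or one that is already tethered.

The wild type's 29% loss shows that peroxide affects the channel or oocyte without your cysteines. If that action is the same in the mutant and independent of the tether, the surviving fractions multiply. Dividing 0.24 by 0.71 gives 0.34, so the additional reduction would be about 66%.

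But is that additional reduction caused by a disulfide? Your peroxide is about 13 mM, and it first converts an exposed thiol to a sulfenic acid. That can join a neighbouring thiol, or it can oxidise further to sulfinic and sulfonic acids. Close neighbours favour the bridge, but their closeness comes only from a homology model. The other route puts negative charges into an interface you chose because it may matter for gating, and could inhibit the channel without tethering anything. Wild type cannot reveal this, because it lacks those thiols.

Your model would then credit the tether with inhibition caused by oxidised side chains. Conversely, if only some channels form the bridge and the rest keep conducting, 66% could understate its effect. More oocytes would sharpen the ratio without separating these cases.

We can run the recordings, with two additions. We would apply DTT after the peroxide wash in every group, since it reduces disulfides but not sulfinic or sulfonic acids, and we would ask you for both single-cysteine RNAs. If the singles behave like wild type and DTT reverses the double mutant's extra loss, I would be fairly confident that tethering removes about two thirds of the current, or more if bridging is incomplete. From 71% and 24% alone, you can report about 66% additional peroxide inhibition in the mutant, but the tether's own effect remains undetermined.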